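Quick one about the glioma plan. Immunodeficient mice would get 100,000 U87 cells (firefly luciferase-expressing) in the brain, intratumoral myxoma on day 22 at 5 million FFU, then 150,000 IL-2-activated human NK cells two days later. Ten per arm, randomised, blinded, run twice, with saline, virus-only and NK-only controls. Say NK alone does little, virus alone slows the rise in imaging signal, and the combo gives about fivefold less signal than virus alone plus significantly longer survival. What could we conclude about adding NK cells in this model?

The comparison that matters is combination against virus alone, so consider what else differs between them. Luciferase labelling could alter U87 growth or virus susceptibility, but both arms carry the same cells. That might affect how well the effect size transfers to parental U87, but it cannot create the difference between arms.

Light output per cell might cancel less neatly, because infection and inflammation can change luciferase expression and luciferin delivery. However, both arms receive virus, so NK cells would have to cause an additional fivefold dimming without reducing tumour burden, and that would not explain longer survival. The second injection is another possible difference, best matched with vehicle, but needle injury is unlikely to produce this benefit, especially when the NK-only injection does little.

You could conclude that adding activated NK cells after myxoma improves tumour control and survival over virus alone in this model, even though NK cells do little by themselves at this dose. That is consistent with the virus sensitising tumours to NK attack, although it does not establish the mechanism or efficacy in an immunocompetent host. Report the fivefold figure as a reduction in signal, since it only approximates viable tumour burden.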